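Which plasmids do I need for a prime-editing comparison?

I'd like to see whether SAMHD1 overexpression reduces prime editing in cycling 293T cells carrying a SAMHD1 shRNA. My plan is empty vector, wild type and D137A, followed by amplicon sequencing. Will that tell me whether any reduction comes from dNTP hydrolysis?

You also need D207N, the catalytic-site mutant. Whatever its reported defects in the test tube, overexpressed D137A lowers dNTPs in dividing 293T knockdown cells, though less than wild type does. If both suppressed editing, you might dismiss nucleotide supply when it was actually responsible.

Experience with D137A is mixed across labs, so measure dATP in parallel wells two days after transfection and blot for comparable expression. Wild type should lower dATP, while D207N should match vector. Add D207N to the sequencing plate as your hydrolase-dead control.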